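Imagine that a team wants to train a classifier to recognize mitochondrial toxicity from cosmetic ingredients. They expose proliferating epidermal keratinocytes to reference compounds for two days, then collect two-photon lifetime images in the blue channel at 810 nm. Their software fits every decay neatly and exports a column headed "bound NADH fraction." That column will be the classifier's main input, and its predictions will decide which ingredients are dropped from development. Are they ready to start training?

Notice the pairing of keratinocytes with 810 nm. These cells are full of keratin, which overlaps NADH in color and location and interferes strongly from roughly 780 nm. Its 1.5 ns decay slips into the "bound" column however neat the fit, so the classifier might learn keratin abundance. Before training, collect new images at 720–750 nm. Tune across 725–810 nm too, watching for lengthening lifetimes absent from keratin-free cells. Shorter excitation may leave some interference, so immunoblot for compound-induced keratin changes and, if possible, run a controlled keratin knockdown.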